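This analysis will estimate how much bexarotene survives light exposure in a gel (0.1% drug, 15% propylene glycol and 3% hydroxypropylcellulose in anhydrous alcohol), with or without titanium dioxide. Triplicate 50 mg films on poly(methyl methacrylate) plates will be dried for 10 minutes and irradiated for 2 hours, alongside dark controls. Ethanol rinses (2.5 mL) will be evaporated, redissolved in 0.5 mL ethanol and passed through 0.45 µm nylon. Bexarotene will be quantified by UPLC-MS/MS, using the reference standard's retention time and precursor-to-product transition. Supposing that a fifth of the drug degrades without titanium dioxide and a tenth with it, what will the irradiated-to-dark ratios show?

Let's follow the bexarotene. We spread 50 µg in each film, and within minutes most of the alcohol leaves, so the drug sits in propylene glycol and cellulose polymer. Over two hours of light, some molecules react. Once the lamp is off, short-lived radicals disappear, and the survivors, being nonvolatile and fairly robust, should pass through rinsing and evaporation intact. Ethanol keeps adsorption to nylon low, and proportional losses also occur in the matching dark films.

Could the drug's travelling companions fool us? Glycol, polymer and their oxidation products can enter the rinse, and might resemble degradation products if we were assigning new peaks. But we are counting surviving parent. An impostor would need bexarotene's retention time, precursor mass and fragment, and would have to supply about a tenth of the dark signal to turn 0.80 into 0.90. That is unlikely for these ingredients. Small, polar glycol products should also elute too early to suppress the ionization of this lipophilic drug.

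Finally, the molecule reaches the source. Full recovery gives us about 100 µg/mL, which is high for MS/MS, so we dilute into the linear calibration range as usual to avoid compressing the differences.

We should therefore see irradiated-to-dark ratios of about 0.80 without titanium dioxide and 0.90 with it, each against its own formulation's dark control. They reflect drug survival, with titanium dioxide halving the loss over this exposure.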